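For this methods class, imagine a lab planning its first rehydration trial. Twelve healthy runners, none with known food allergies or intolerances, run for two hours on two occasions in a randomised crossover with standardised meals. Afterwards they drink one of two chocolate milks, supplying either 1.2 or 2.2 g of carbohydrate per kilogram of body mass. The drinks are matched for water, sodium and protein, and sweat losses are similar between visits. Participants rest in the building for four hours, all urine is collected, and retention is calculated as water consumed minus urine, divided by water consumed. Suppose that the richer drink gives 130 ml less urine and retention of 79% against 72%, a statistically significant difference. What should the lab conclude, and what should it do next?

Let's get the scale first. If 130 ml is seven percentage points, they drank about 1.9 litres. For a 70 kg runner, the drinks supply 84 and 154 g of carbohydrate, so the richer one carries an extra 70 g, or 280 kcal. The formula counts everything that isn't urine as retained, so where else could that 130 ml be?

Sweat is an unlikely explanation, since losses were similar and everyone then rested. The bowel is harder to exclude, because nobody measured what left it. Having no known intolerance tells us how these people handle ordinary servings. Here they take nearly two litres after a two-hour run, which diverts blood from the gut and can impair absorption. Any sugar left unabsorbed holds water in the intestine, and the richer drink supplies 70 g more to deal with. The crossover won't cancel that loss, since it would follow the drink.

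Could it be large enough? The whole urine saving across twelve runners is about 1.6 litres. A loose stool of 600 g at 85% water carries roughly 500 ml, so three extra episodes would nearly erase the advantage, and four would reverse it. Water that is never absorbed also never reaches the kidneys, so poorer absorption would lower urine output and raise the calculated retention. The benefit might still be real, but these measurements can't tell us.

The lab should conclude that the richer drink reduced four-hour urine output, with better rehydration unproven and both percentages treated as upper bounds. I'd repeat the crossover, weighing every stool and drying a sample to find its water content, and continuing both collections until the next morning on fixed intake. Subtract stool water as well as urine for each runner, and claim an advantage only if it survives.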